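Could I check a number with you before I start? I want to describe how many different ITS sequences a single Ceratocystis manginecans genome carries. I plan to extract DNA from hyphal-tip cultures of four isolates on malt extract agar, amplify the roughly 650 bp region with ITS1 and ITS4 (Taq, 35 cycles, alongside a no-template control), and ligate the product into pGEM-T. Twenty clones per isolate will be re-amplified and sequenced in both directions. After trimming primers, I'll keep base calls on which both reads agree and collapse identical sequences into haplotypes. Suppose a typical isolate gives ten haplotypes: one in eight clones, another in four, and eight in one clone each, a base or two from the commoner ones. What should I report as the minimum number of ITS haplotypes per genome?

I'll follow one ITS copy from the fungus to the sequence. A hyphal-tip culture should represent one genotype, so mixed strains seem unlikely, and its many rDNA repeats can truly differ. Extraction pools those copies, and then Taq copies them without proofreading. At roughly 2 × 10⁻⁵ to 10⁻⁴ errors per base per doubling, over 650 bases and perhaps 25 effective doublings, I'd expect about 0.3 to 1.6 errors per finished molecule. Roughly a quarter to four-fifths of clones could therefore carry a change. Incomplete products can also switch templates, creating chimeras.

Cloning then isolates one molecule and preserves its errors. Both sequencing reads descend from that molecule, so their agreement removes reading mistakes but confirms the PCR mistakes. The no-template control cannot reveal them either. Eight singletons among twenty clones, each a base or two from a common sequence, is just what I'd expect from Taq alone.

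Could the sequences seen eight and four times also be artefacts? An error would have to arise in the earliest cycles from very few templates, which is unlikely with multicopy rDNA from a culture. Rare real variants may be missed by twenty clones, but that doesn't undermine a minimum.

I would report at least two ITS haplotypes per genome, listing the eight singletons as unconfirmed and probably PCR-derived. To claim more, I'd use a proofreading polymerase with fewer cycles, A-tail for pGEM-T, and require each variant to recur in independent PCRs. Taking a sequenced plasmid through the original procedure would measure the artefact background.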